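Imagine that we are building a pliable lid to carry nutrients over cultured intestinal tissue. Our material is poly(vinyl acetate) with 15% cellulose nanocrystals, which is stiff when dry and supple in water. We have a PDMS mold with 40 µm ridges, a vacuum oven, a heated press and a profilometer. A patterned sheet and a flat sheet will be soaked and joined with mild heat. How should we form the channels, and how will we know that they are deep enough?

Most of you would cast, dry, peel and admire the profile. It would be the best profile you could get, yet after soaking and bonding, your 40 µm channel would be only 10 to 20 µm high. You might then try stamping a flat sheet, but an hour at 90 °C barely marks it.

So use the two operations in sequence. Casting supplies the shape, and pressing makes it last. Dry the cast dispersion for a week under vacuum at 60 °C. With the film still seated on the ridges, sandwich it in PTFE and press at 90 °C for an hour. Nobody has fixed the pressure, so work upward until samples survive sealing. Cool before peeling, and press the flat sheet on its slab too.

Now soak overnight, bond for 15 minutes at 50 °C, and slice one open. That cross-section answers our question.

Should this ever become an implant, remember that pressed film still turns soft in water. A 100 µm channel can stick shut, so start near 50 µm and test it, because the evidence there is slim.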